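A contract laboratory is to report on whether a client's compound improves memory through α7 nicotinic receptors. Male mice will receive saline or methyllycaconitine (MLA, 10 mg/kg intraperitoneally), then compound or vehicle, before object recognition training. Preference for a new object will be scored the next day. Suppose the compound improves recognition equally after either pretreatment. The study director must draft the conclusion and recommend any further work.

**1. What would most people write first, and does it follow?**

They would write "the effect is independent of α7," which assumes that the receptors were blocked. Although MLA is potent in vitro, limited evidence suggests that this dose occupies only about a sixth of mouse brain α7 receptors. A compound could keep working through the rest.

**2. Which control would make the result easier to interpret?**

MLA's performance varies between laboratories, so run three groups in house: vehicle, a known selective α7 agonist, and that agonist plus MLA. Match the client's MLA dose, route, timing and task. If the reference agonist still beats vehicle after MLA, the client's negative result is uninformative.

**3. What should the report recommend and conclude?**

A workable follow-up is to select the blocker by measured brain occupancy. NS-6740, which desensitizes α7, occupies nearly all these receptors at 10 mg/kg subcutaneously. Include a group given it alone. For the present report, write: "The MLA test was inconclusive, and brain α7 remains a candidate mechanism."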